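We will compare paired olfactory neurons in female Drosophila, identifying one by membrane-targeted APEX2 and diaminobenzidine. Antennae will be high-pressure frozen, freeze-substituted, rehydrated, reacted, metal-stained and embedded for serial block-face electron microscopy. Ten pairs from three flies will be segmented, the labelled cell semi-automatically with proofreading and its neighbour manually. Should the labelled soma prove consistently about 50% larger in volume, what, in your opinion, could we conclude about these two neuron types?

Let's imagine that we report a size difference and it turns out to be false, despite good preservation and careful proofreading. What could we have missed? The same neuron type always carries the label and always gets the semi-automatic tracing, so an effect of either would repeat across all ten pairs.

We can put a size on the error needed. A 50% increase in volume is about a 14% increase in radius. For a soma of roughly 2 micrometres in radius, that means moving the whole boundary outward by nearly 300 nanometres.

Could diaminobenzidine do that? The reaction comes after freezing and freeze-substitution, when the tissue is already fixed, so we don't expect the swelling that a living cell might undergo. The deposit can thicken or blur a membrane, and the two tracing methods may place that edge differently. However, a consistent offset of 30 nanometres would add only about 5% to the volume, on a rough estimate. An offset ten times larger should be visible as stain or outlines running into adjacent cells. Shrinkage during processing should affect the two neighbours much alike.

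Could APEX2 expression have enlarged the living neuron? Heavy expression of a membrane protein can disturb cells, but the enzyme's labelling reaction isn't running during life, and adding half again to a soma would be a substantial phenotype. Without vacuoles or abnormal membrane stacks, we have little reason to expect it. Labelling the partner type instead would test this directly, though our reading needn't wait for that.

We could reasonably conclude that, in these females, the labelled neuron type has a larger soma than its paired neighbour, by about half. Labelling and tracing might shift that figure modestly, but are unlikely to create it. Dendritic size and any consequences for sensitivity would need their own measurements.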